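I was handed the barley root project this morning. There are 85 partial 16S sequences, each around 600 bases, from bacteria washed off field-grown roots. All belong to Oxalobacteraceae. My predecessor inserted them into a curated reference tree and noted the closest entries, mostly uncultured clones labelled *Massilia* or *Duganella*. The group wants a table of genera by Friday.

Copying those names would assume that the references are correctly aligned and labelled. Among close genera, a few misaligned positions can rival the real differences, and inserting sequences into a fixed tree never tests the references. High bootstrap values would not reassure me, since they come from resampling the same columns.

The freshwater tribe Lhab-A2 is my warning, as it seems to combine *Limnohabitans* with relatives of *Polaromonas*. That evidence concerns just one family, and my database may be fine. I can find out as follows.

First, I will export references covering the breadth of each candidate group, including those uncultured clones. I will add near-full-length sequences from cultured members of every surrounding genus, so *Janthinobacterium*, *Pseudoduganella*, *Rugamonas* and the others go in beside *Massilia* and *Duganella*. Leaving one out would hide any reference that really belongs there.

Second, I will delete all gaps and run references and root sequences through MAFFT together. This is the step I cannot skip, because it gives the references a chance to regroup.

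Third, I will run model selection and build maximum likelihood and Bayesian trees.

Fourth, I will make the same trees from the original alignment, and from everything shortened to our 600-base window. A group earns my trust if, once realigned, it is supported with both long and short sequences.

Fifth, I will check whether references sharing a name still form a single clade. Where they separate, I need to know which portion holds our sequences and which cultured strains accompany them.

Sixth, I will look at any established diagnostic sites for these genera that fall inside our reads. The *Limnohabitans* probes are no guide here.

Friday's table will give a genus only for stable placements with no conflicting signature. Everything else will appear as Oxalobacteraceae, with the database name alongside. Coming from a root will not count as evidence for any genus.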